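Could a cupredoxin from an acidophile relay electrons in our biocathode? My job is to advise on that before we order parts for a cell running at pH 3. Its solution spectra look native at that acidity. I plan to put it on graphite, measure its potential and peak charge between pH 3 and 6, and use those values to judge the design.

The natural first move is to start at pH 3 and work upward on one film. But folded proteins can go electrically quiet in acid. AcoP largely does on graphite at pH 3.5 and below, and informal experience suggests that returning to 4.8 doesn't help. My whole series could mislead me.

I'll map this protein's range on our actual cathode material, strongest acid last. Before reusing films, I'll check recovery in the starting buffer against a control transferred at unchanged pH. I'll recommend direct wiring only where the wave holds steady.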